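Seeing a genetic switch light up a fluorescent marker throughout a fly's fat tissue, one would expect it to produce other proteins just as evenly. For unknown reasons, a protein may instead build up in only some cells. Bulk assays then make a strong, restricted response look mild and widespread, as averaging over unlike members generally does.

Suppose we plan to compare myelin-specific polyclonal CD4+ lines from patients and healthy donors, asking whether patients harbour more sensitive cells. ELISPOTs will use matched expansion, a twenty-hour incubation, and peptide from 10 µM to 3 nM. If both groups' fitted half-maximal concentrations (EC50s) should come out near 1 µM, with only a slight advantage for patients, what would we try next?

Like the tissue, a line may be less uniform than its single number suggests. Highly sensitive clones would be the counterpart of the protein-rich cells, and EC50 that of the bulk assay. A slight shift could therefore mean an enormous difference in a few clones, and abandoning the hypothesis would be premature.

In flies, staining reveals the minority. In a titration it appears as a low-dose tail, so inspect the raw counts without the fitted sigmoid. Then run new titrations down to 10 pM with several no-peptide wells, committing in advance to compare the lowest concentration that gives at least double background. Check that backgrounds and specific-cell frequencies are similar. There may be no tail, but if patients do carry a high-avidity minority, their lines should stay positive at lower doses and keep that advantage after adjustment for their maximal response.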